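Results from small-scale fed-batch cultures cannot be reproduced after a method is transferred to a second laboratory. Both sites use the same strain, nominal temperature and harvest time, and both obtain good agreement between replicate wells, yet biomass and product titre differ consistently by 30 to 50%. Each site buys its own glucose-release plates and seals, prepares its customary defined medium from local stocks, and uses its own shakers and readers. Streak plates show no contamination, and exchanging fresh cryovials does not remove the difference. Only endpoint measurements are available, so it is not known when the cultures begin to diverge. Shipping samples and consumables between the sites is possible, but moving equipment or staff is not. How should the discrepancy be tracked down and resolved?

Start by comparing glucose delivery, then run a crossover of consumables. In a carbon-limited culture, biomass follows the glucose released, so differences in plate type, lot or storage are the leading suspects. Next come the media, whose osmolarity, pH and ammonium content can alter growth and, in some plates, release, followed by evaporation and oxygen transfer.

First rule out measurement differences, since optical densities are not comparable between readers. Exchange fixed cells, frozen supernatants and a common product standard, and calibrate biomass against dry weight. Meanwhile, compare exact recipes, precultures, fill volumes, shaking speeds, orbit diameters and humidity, and check temperatures with an independent probe. Note whether one site uses ammonium and the other only urea or nitrate. In standard silicone plates, ammonium roughly halves measurable glucose delivery, levelling off above about 20 mM, although a high-release formulation can be almost unaffected.

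Then have each site run all four combinations of the two plate stocks and two media, with at least triplicate wells, one seal type and one inoculation protocol. Include a plate run entirely by local practice. Harvest separate wells at about 4, 8 and 24 hours and at the endpoint for biomass, product, glucose and pH. Add cell-free wells to measure glucose release for each combination, using the complete medium with its nitrogen source, and weigh an unsampled plate to measure evaporation.

If the difference follows the plates, share one lot and standardise storage. If it follows the medium, adopt one recipe and preparation method, checking nitrogen source, buffer, trace elements and water first. If the common seal or inoculation protocol removes it, swap those individually. A gap that stays with the site points to the incubator or shaker. Greater weight loss calls for humidification to about 80% or lower-evaporation seals, while ethanol, acetate or other fermentation products that decline with faster shaking indicate oxygen limitation. Equal rpm does not give equal aeration on different orbits.

Confirm the fix with three independent runs per site against a limit agreed beforehand, such as 15%, and keep a reference strain and cell-free release wells in later runs. If the shakers cannot be matched, use a slower-release plate at both sites so that the weaker shaker can meet the oxygen demand.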